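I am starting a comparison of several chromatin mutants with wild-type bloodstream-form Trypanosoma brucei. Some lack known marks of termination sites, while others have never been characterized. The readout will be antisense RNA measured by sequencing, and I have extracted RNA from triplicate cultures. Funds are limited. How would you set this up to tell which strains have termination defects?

Spend the money on two preparations per sample before spending it on depth. Each uncharacterized strain, along with wild type, needs a stranded poly(A) library and a stranded, random-primed, rRNA-depleted library from the same RNA.

Either alone can make a defective strain look healthy. H4v loss lifts antisense across entire units by up to about twofold in depleted RNA, with little change in poly(A) RNA. J loss gives local poly(A) peaks that depletion misses, probably because its antisense baseline is tens of times higher. If you must economize, do so on known mutants, using poly(A) for J effects and depletion for H4v effects.

For analysis, slide a 5 kb window along each strand in 1 kb increments and normalize per million mapped reads. Divide each mutant by wild type prepared the same way. After verifying that sense coverage holds steady, look separately for boundary peaks and raised unit interiors.

The evidence for these magnitudes is thin, so compare your two wild-type baselines directly. Call a strain's antisense unchanged only after examining both fractions.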